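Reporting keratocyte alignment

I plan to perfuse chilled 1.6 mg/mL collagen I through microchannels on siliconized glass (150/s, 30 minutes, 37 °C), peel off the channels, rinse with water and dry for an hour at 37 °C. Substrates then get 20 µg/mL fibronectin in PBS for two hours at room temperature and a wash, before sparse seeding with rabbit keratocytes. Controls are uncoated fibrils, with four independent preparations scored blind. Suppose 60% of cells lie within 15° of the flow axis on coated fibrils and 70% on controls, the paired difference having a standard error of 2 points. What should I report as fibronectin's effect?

The coated substrates receive two hours in PBS and a wash as well as fibronectin, so the first question is whether that handling rearranges the fibrils. Channel peeling, water rinsing and drying are more disruptive, but both groups share them. Drying leaves the fibrils flattened against the hydrophobic glass with many points of attachment, and neutral PBS at room temperature does little to dissolve assembled collagen. To explain the result, soaking would have to lift or reorient enough fibrils to redirect one cell in ten. That is unlikely, particularly because the controls also rehydrate and sit in warm medium throughout culture. A PBS-only soak would match the handling exactly, but its absence does not undermine the comparison.

Fibronectin itself does more than decorate collagen, since it also adsorbs to exposed siliconized glass. Cells may therefore gain footholds between fibrils as well as on them. This could account for much of the change, but it is part of the coating's effect and only limits claims about where the protein acts. Sparse seeding keeps alignment imposed by neighbouring cells small.

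The report should state that fibronectin coating reduced the proportion of keratocytes within 15° of the flow axis from 70% to 60%, a decrease of 10 percentage points (standard error 2, four paired preparations). With three degrees of freedom, the 95% confidence interval is about 4 to 16 points and P is about 0.015. Alignment is modestly weakened but remains far above the 17% expected for random orientation.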